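Whenever an engineered trait impairs survival, propagation rewards the cells that disable or circumvent it.

A yeast knockout maintained in a collection may endure overnight drug stress that is lethal to a newly constructed equivalent. Successive rounds of growth have probably selected secondary mutations that restore vigour, even though the original deletion remains.

An operon that protects bacteria from phages may be recovered from a standard cloning host only in mutated forms. The working system is possibly harmful to that host, leaving defective copies to form the colonies. Both stocks reflect what their growth conditions permitted.

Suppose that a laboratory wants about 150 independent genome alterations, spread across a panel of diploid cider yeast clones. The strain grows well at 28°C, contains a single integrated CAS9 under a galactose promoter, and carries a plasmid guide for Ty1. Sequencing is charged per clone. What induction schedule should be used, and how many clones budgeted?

Long induction might seem to pack more events into each genome, but it makes colony formation depend on evading a lethal trait. Loss of CAS9 corresponds to the secondary mutation or the broken operon, and most survivors of several days' induction show it. A budget assuming steady accumulation would buy too few genomes.

These survivors need not be discarded as a broken operon would be. Breakage probably removes CAS9 while altering other sites, leaving about three alterations per clone, apart from aneuploidy. Two to four hours yields the same, with survival over 75% instead of around 0.1%.

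The laboratory should therefore pulse for that period, transfer to glucose, remove the guide plasmid and budget for about fifty clones, regardless of CAS9 status. Because the estimate rests on limited evidence, it should sequence ten first and adjust the total.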